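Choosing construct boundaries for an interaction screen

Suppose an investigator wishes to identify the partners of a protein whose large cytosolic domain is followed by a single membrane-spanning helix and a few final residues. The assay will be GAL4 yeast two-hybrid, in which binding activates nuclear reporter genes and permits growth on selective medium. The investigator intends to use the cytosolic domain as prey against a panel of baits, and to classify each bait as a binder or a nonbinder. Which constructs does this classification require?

It requires the intact protein as well as the fragment. Although nuclear reporters seem to call for a soluble prey, the tail-anchored lettuce transcription factor LsNAC069 gives selective GAL4 signals with its anchor in place. Fragments lacking the anchor region miss these partners entirely, including those confirmed in plant cells. The region may provide a binding surface or meeting place for the partners, or it may contribute some signal through loose association between helices. Several related transcription factors also give signals when intact, although some close relatives interact poorly. Proteins of other families could depend on their anchors too, so the comparison belongs before the screen.

First, clone the full-length prey through its native stop codon, with the GAL4 activation domain at the N-terminus. Prepare full-length baits in the same orientation with the DNA-binding domain, retaining any anchors and omitting any cleavable signal peptide.

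Second, make a matching prey that ends immediately before the helix. Leave its N-terminus unchanged, since trimming that end can admit a partner that the whole protein rejects.

Third, test both preys side by side against every bait. Score histidine and adenine selection, and include empty-vector and unrelated-protein controls.

Fourth, blot for the fusions. When the deletion is expressed but only the intact prey supports growth, the signal requires the anchor region. Failure of an unexpressed deletion says nothing about binding. When neither prey gives a signal, try an anchorless version of the partner or move to split-ubiquitin.

Fifth, check hits in cells of the source organism, because some yeast positives do not hold up there. Co-localization and reciprocal co-immunoprecipitation are suitable, using N-terminal tags and an anchorless control.

For the proposed panel, the investigator should therefore adopt the intact protein as the primary prey and classify no bait as a nonbinder on the evidence of the cytosolic domain alone.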